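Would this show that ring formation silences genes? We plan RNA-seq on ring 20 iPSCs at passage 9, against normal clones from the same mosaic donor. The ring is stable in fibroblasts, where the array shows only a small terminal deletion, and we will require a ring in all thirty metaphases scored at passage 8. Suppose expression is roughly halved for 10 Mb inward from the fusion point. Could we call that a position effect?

Most referees would ask about genetic background, but your controls come from the same person.

My concern is that you would be inferring regulation of DNA whose presence was established only in the cells' ancestors. A ring can lose large stretches during reprogramming and culture and still remain a ring. The probable reason is that sister chromatid exchange makes interlocked or two-centromere circles, which then break and rejoin.

If those 10 Mb are missing from your ring, the genes you count as two-copy have one, and halved expression needs no silencing. Finding transcripts from only one allele wouldn't help, since an absent allele and a silent one look alike in RNA. I can't say that your ring will change, but the proposed result would fit either explanation.

You need copy number from each line at the passage you sequence. Stable fibroblasts and thirty ring-bearing metaphases cannot stand in for it: banding resolves ring content poorly, and an array just one passage later can reveal several new deletions. Split each passage 9 harvest, and put the DNA on a copy-number array with SNP probes. Convert the region's log2 ratio L using C = 2 × 2^L, allowing for compression as judged from known regions. A value near one means deletion, and 1.5 suggests loss in about half the cells. Trust the array over the spreads for bulk dosage, and pursue silencing only where it shows two copies with heterozygosity intact.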